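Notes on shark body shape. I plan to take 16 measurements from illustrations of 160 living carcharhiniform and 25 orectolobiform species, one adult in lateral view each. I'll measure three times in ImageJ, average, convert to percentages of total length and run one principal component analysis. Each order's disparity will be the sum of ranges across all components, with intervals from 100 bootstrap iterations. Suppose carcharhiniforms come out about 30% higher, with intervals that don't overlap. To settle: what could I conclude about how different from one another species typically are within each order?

Suppose the study reported that carcharhiniform species typically differ more from one another, and this proved wrong despite repeatable measurements and separated intervals. Measuring three times checks only digitising error, and bootstrapping checks only the stability of the chosen statistic. Neither tests whether that statistic describes typical differences. A range depends on the two most extreme species on an axis, and it can only grow or stay the same as species are added.

The size of that effect can be roughly estimated. For normally distributed scores, 25 species span about 3.9 standard deviations, whereas 160 span about 5.3. Two orders with identical variance, and identical average distances between species, would therefore differ in summed ranges by roughly 35%. The exact figure depends on the distributions, but species number alone could readily supply the whole 30%.

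Bootstrapping each order at its own sample size preserves this imbalance. Resampling 25 species can never extend their observed range, and summing over many components tends to tighten the intervals relative to the total. The intervals can thus separate cleanly with no difference in typical spacing. Errors in the illustrations could add a few false extremes, but none are needed to produce this result.

The supportable conclusion is that the sampled carcharhiniforms span a larger total extent of shape space. The result does not show that their species are typically more different from one another, and it is about what similar dispersion would produce. Orectolobiforms could even be the more dissimilar group. The question calls for mean pairwise distance or sum of variances, calculated from the same scores, since both are largely insensitive to sample size. If ranges are also reported, the carcharhiniforms should be repeatedly subsampled to 25 species and the orectolobiform value compared with that distribution.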